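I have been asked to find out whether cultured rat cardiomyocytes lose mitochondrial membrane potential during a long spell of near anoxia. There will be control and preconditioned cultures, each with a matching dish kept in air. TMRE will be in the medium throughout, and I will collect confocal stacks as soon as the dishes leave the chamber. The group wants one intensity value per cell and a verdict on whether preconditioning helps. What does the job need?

My first instinct is to average all the fluorescence in each cell, but that assumes everything holding dye is reporting potential. In C. elegans, severe hypoxia produces TMRE-stained puncta even in wild-type animals, and in muscle nearly all coincide with mitochondrial protein aggregates. Whether mammalian cells do this is not established, so I need to look in ours.

I can't simply erase any spots I find. They might bind dye regardless of potential, in which case keeping them could hide depolarization. They might also be condensed mitochondria that are still polarized, in which case erasing them could create an apparent loss. Overlap with an aggregate marker wouldn't tell me which.

These are my steps.

1. I will image all four groups identically. A 63× objective, 8× zoom and ten-slice stacks work in worms and give me a starting point.
2. With the filenames coded, I will count puncta per field on maximum projections and report those counts separately from intensity.
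3. If puncta are rare in every group, I will use the ordinary intensity analysis.
4. If they are common in any group, I will calculate intensity with and without them, using the same detection settings throughout. This is the key comparison, because it shows whether the apparent benefit of preconditioning depends on them. If the verdict holds, I will report both analyses.
5. If the verdict changes, I will add an uncoupler such as FCCP to hypoxic cultures and confirm that ordinary mitochondrial staining collapses. Then I will see whether the puncta remain.

Puncta that persist would support trying exclusion as the correction. Puncta that vanish may be real potential signal. So if the verdict depends on them and I can't show that they persist, I will hand over both results and say that the effect of preconditioning on potential is unresolved.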